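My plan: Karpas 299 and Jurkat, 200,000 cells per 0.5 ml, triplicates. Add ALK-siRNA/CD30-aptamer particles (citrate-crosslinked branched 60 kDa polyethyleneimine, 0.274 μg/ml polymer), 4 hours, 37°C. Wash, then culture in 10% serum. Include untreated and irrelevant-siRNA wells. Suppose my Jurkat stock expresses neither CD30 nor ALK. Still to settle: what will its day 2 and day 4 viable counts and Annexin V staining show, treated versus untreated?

If this comparison misled me, where would it have gone wrong? I would first suspect the carrier, since branched polyethyleneimine can damage membranes and trigger apoptosis without needing CD30 or ALK. But appreciable toxicity usually takes roughly several micrograms per millilitre. Here there is only 0.274 μg/ml, partly neutralised by citrate and nucleic acid, and it is washed away after four hours. I would need roughly ten times more before worrying, and the irrelevant-siRNA wells would reveal it anyway.

Those wells could miss an off-target effect peculiar to the ALK sequence. That requires substantial delivery to the cytoplasm, though, and Jurkat cells are hard to transfect and offer this aptamer no receptor. I think it unlikely.

What could affect every well alike is crowding. Starting at 400,000 cells per millilitre and doubling roughly daily, the cultures could exhaust their medium before day 4. A shared plateau could hide modest growth inhibition and raise background Annexin V staining. I would dilute all wells equally on day 2 and correct the counts, although I have little reason to expect any inhibition for crowding to hide.

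I therefore expect treated Jurkat cells to match untreated and irrelevant-siRNA cells on both days. Viable counts should rise together, roughly three- to fourfold by day 2 and further by day 4, while Annexin V staining stays at the untreated background, roughly 5 to 10% or less in well-fed cultures.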